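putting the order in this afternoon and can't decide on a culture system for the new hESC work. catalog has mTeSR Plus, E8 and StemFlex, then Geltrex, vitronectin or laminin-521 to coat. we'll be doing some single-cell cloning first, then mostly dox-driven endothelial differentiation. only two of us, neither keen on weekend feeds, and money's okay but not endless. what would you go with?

I'd order mTeSR Plus and Geltrex for routine culture, plus a small vial of laminin-521 for cloning. mTeSR Plus is forgiving and allows weekends off, and you only pay for laminin where it helps most. If your dox-driven factor is SOX17, add E8 too, since cells grown in it before induction can give much purer endothelium than mTeSR-grown cells.

1. For maintenance, coat with hESC-qualified Geltrex at 1:100 for an hour at 37°C. Passage as clumps with 0.5 mM EDTA every four or five days. A double-volume feed on Friday lasts until Monday, provided the cultures are fairly sparse.
2. For cloning, coat with laminin-521 at 5 to 10 µg/mL in PBS containing calcium and magnesium. Dissociate with Accutase and add CloneR2 or CEPT, which generally give better recovery than Y-27632 alone. Expect pickable colonies in 10 to 14 days.
3. For differentiation, seed single cells on Geltrex with 10 µM Y-27632, then induce in your protocol's differentiation medium, since maintenance medium works against it. Titrate dox from about 0.1 to 2 µg/mL (at least 0.5 for SOX17, with 25 ng/mL FGF2 from day 2), and start on Mondays to keep the fussy steps on weekdays.

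For SOX17, give finished clones about three passages in E8. The benefit is unexplained and may not carry over to other lines or factors, so compare CD31/CD34 co-staining against mTeSR Plus cultures, and bank working stocks in the winner.

StemFlex is a close second to mTeSR Plus. It also skips weekends and handles single cells well, so take it instead if your quote is clearly lower. E8 with vitronectin is the economical choice if you need defined, xeno-free conditions, but it's less forgiving for cloning, and standard E8 needs daily feeds, so you'd want E8 Flex (check that it converts as well). Laminin throughout is only worth it if Geltrex lot variation becomes a problem or you need an animal-free coating.

Add Accutase, EDTA, Y-27632, the cloning supplement, dox and freezing medium to today's order, and ask to reserve a single Geltrex lot. Aliquot it on ice, since it gels as it warms.

If the cells arrive in another system, thaw them into that, bank a few vials, and allow two or three passages after switching before you clone. Keep several clones and check each for karyotype and uniform dox response, because inducible transgenes can silence.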